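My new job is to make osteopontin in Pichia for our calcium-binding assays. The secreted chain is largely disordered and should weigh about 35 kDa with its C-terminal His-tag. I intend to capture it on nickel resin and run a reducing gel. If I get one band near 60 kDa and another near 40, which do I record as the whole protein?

I am tempted by the upper one, but yeast O-mannosylation can make a piece of a disordered protein look heavier than the entire chain. The column won't settle it for me either, as tagless pieces can copurify even in guidanine. I need evidence for each end. I'll send both bands for N-terminal sequencing and blot the reduced eluate for His and for osteopontin, with a comparable load of tagged control. I'll record apparent masses for now, and write "full length" only beside a band with the correct start and the C-terminal tag.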